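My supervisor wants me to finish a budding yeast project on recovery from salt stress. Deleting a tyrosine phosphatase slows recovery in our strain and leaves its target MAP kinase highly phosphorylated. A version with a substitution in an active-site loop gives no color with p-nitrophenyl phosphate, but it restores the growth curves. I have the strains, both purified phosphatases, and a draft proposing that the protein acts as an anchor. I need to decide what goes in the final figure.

The figure has to show whether this mutant can dephosphorylate the MAP kinase. A colorless well only tells me about a small artificial substrate. Docking onto the real partner might let a weakened enzyme do enough to rescue. I know of only thin evidence for this, from PHP phosphatases, so I should test it here.

I'll incubate phosphorylated kinase with mutant, wild type, or buffer, under conditions where wild type works well. Vanadate will be my inhibitor control, since this enzyme needs no metal. After blotting, I'll divide each phosphotyrosine-to-total-kinase ratio by the buffer ratio. I want a value near one even after two hours or more with plenty of enzyme.

If it falls, I'll mutate the catalytic cysteine and arginine separately, test those proteins the same way, and repeat the growth curves with one that passes. I'll also check folding, abundance, and kinase phosphorylation in yeast.

The anchor model stays if a verified inactive protein rescues while the kinase remains hyperphosphorylated. If rescue disappears, recovery probably requires catalysis.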